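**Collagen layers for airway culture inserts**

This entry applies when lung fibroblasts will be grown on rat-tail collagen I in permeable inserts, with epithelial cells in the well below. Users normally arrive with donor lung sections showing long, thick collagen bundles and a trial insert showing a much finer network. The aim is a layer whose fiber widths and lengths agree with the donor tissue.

1. **Measure the target.** Take confocal images of Picrosirius red-stained sections and extract widths and lengths by ridge detection, so that you have numbers to match.

2. **Select 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO).** This choice matters most. Such crowding promotes large bundles that casting at 4 °C is unlikely to equal. At the same FVO, expect intermediate fibers from 35–300 kDa and short microfibers from 1000 kDa, possibly because viscous solutions hamper assembly. PEG-free layers are finer still.

3. **Work out the dose.** Use mg/mL = FVO × M / (2.52 × R³), where FVO is 1, M is in g/mol and R is the hydrodynamic radius in nm. A radius of 2.5 nm gives about 200 mg/mL. Include higher and lower doses initially, because small radius errors shift the answer considerably.

4. **Prepare both solutions at double strength.** Use 400 mg/mL PEG in PBS and 2.25 mg/mL collagen adjusted to pH 7.5. Mixing halves each, leaving about 1.1 mg/mL collagen. Recheck the fibers if you go denser.

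5. **Mix 1:1 and fill the inserts.** Keep them at 37 °C for one hour so that the fibers assemble while crowded.

6. **Wash twice in PBS.** This clears soluble PEG before medium and cells go in.

7. **Cast a control with 400 Da PEG at equal osmotic pressure.** It barely crowds, so its fibers stay fine.

8. **Inspect spare layers by confocal reflectance.** Reuse the analysis from step 1, allowing for cropped lengths and unresolved widths. If fibers are oversized, increase PEG size while keeping FVO constant. Always check, because this guidance rests on a single collagen system and does not cover low occupancy or other crowders.

9. **Record stiffness.** Bundling can raise it roughly fivefold, which may itself affect cells. Matching fiber size also does not guarantee lung-like density or alignment.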